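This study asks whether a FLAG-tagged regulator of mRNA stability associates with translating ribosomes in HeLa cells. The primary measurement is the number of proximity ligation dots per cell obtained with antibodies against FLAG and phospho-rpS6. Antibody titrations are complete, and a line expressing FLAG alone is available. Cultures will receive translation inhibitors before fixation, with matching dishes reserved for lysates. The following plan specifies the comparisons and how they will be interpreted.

**Rationale.** Inhibitor arms will not be pooled as equivalent ways of freezing ribosomes. A stalled ribosome can lose partners that require active translation. Emetine or extended, high-dose cycloheximide can reduce dots alongside eIF2α phosphorylation, which indicates initiation arrest. Each arm's role will therefore follow from its dose, duration and eIF2α status.

**Arms.** Vehicle alone will serve as the reference, because fixation can capture the association unaided. The stabilization arm will receive 100 µg/ml cycloheximide for 15 minutes at 37 °C and be fixed immediately. One disruption arm will receive 200 µg/ml cycloheximide for one hour, and another will receive puromycin. Emetine will not be used for stabilization without separate validation.

**Immunoblots.** Matching lysates will be probed for phosphorylated and total eIF2α, the regulator, and phosphorylated and total rpS6. Changes in either assay epitope will be reported beside the dot counts, which they can influence.

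**Calculation.** Mean dots per cell in the FLAG-only line will define background. Each arm will be summarized as follows:

Retained signal = (treated − background)/(vehicle − background).

**Primary decision.** Stabilization will be accepted only when retained signal is close to one and the ratio of phosphorylated to total eIF2α matches vehicle. If either condition fails, exposure or concentration will be reduced, or pretreatment will be abandoned. A marked fall in the disruption arms, unexplained by epitope abundance, will support dependence on translation. It will not be read as evidence that the regulator is normally absent from ribosomes.

**Confirmation.** Sucrose gradients will test whether the regulator occupies polysome fractions after the mild treatment and vacates them after puromycin.

**Limitations.** These expectations derive from a single protein, so no fold change is specified. The two cycloheximide arms differ in both concentration and time, and any difference cannot be assigned to either alone. Phosphorylated eIF2α will be treated as a marker, with no claim that it causes dissociation.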